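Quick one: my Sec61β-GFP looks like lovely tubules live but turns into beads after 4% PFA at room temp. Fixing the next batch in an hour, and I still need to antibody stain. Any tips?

Add a little glutaraldehyde and fix warm. PFA alone crosslinks slowly enough that ER tubules often break into beads.

1. Make 3% PFA plus 0.1% EM-grade glutaraldehyde in PBS or PHEM, and warm it to 37°C.
2. Remove the medium and add fixative immediately, without a rinse. Leave for 10 to 15 minutes in the hood, then wash three times with PBS.
3. Quench autofluorescence with freshly dissolved sodium borohydride, 1 mg/mL in PBS, for 7 minutes. It bubbles, so leave it uncapped and keep the coverslips submerged. Wash three times.
4. Permeabilize with 0.1% Triton X-100 for 5 minutes, block in 3% BSA for 30 minutes and stain as usual.

If you have no borohydride, 100 mM glycine blocks free aldehydes but leaves more autofluorescence, so use a far-red secondary. If you have no glutaraldehyde, fresh, methanol-free 4% PFA at 37°C is your best fallback.

Glutaraldehyde masks some epitopes, so include one coverslip at 0.05% and one with warm PFA alone. Check the GFP straight after fixing, before you spend any antibody.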